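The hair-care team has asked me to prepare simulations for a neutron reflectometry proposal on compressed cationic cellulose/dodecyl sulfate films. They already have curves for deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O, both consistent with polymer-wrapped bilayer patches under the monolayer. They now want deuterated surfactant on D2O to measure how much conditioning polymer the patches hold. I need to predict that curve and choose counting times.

My first thought is to put new scattering length densities into the existing model. But that assumes the patches survive the change of isotopes, and agreement between two compositions doesn't guarantee it. Substantial coverage can become undetectable in exactly the combination they want.

I'll therefore simulate the monolayer with its bound polymer first, then increase coverage past the current estimate. The zero case must lose both the bilayer and the cellulose beneath it. Deuterated bilayer nearly matches D2O, so leaving that cellulose in would preserve most of the patch signal. I'll choose counting times that distinguish these cases.

For fitting, I'll share chains, headgroups, bound polymer and the extended layers' thicknesses. The two extended volume fractions can vary by contrast and reach zero. I'll retain that freedom only if it clearly improves on sharing everything.

I don't know whether cellulose films behave this way, so I'll request repeat films and ellipsometry for every composition. The proposal should also say that the new curve may resolve no patches, without disproving them in the earlier films.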